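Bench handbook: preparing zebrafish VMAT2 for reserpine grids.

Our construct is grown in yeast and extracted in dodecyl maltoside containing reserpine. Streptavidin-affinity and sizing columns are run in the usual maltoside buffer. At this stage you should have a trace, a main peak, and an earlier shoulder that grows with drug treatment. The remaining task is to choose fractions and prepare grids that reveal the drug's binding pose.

1. Identify the shoulder by color, gel, and mass spectrometry against yeast proteins. Drug can promote capture of a host complex, so growth of this peak demonstrates neither an oligomer nor a filled pocket.

2. Keep a homogeneous complex, since its bulk helps alignment. Continue adding drug at extraction if untreated preparations yield less of it.

3. **Give the purified pool 100 µM reserpine, in molar excess, for two hours on ice.** This step matters most. Despite its irreversible reputation, reserpine added at extraction can be absent after the columns, yet it can bind purified protein with no gradient.

4. Also freeze an aliquot that skips step 3, and compare density and conformation. Evidence is limited and other labs' outcomes vary, so check our construct yourself.

5. Begin that control's model empty and lumen-facing, because early exposure does not ensure binding. In either map, build only ligand you can see.

6. Examine any partner by colocalization, co-immunoprecipitation, and comparison with partner-free structures, because it could be artificial or distort the transporter.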